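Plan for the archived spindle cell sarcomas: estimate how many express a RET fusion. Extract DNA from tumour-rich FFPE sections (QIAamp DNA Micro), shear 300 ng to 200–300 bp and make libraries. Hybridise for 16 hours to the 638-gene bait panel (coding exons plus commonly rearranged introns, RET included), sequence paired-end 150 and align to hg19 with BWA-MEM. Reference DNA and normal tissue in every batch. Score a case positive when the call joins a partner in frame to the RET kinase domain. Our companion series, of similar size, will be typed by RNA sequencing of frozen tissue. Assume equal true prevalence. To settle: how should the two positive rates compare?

I'll follow a fusion from the tumour to the score. The target is an expressed transcript, but this assay sees its genomic breakpoint, usually intronic and present in only one or a few copies per cell.

First, fixation and storage fragment and crosslink the DNA, so only part of the 300 ng becomes library. Still, that input is roughly 45,000 diploid genomes, so tumour-rich blocks should usually retain enough junctions. I'd expect losses mainly from the poorest blocks, which good reference DNA would not flag.

Next, the junction must be captured and aligned. A break outside the baited introns is washed away unless the partner side is covered, and one within a repeat may be unbaited or unmappable. RET breaks cluster in and around the fairly compact intron 11, so I'd expect most to survive this step, but not all.

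Finally, the call must read as an in-frame fusion. Here I can lose even a perfectly sequenced junction. In a complex rearrangement, RET may adjoin intergenic DNA or a short inverted fragment, with the real partner farther upstream. The cell splices that material out and makes a functional transcript, but a 200–300 bp fragment shows only the nearest join, and the case scores negative. The reverse error, an apparently in-frame rearrangement that is silent, is probably rarer. RNA from frozen tissue shows the spliced product directly, often in many copies per cell.

I therefore expect the archived DNA series to give a lower positive rate than the RNA series, missing a minority of true fusions. RET fusions are rare enough that small series could tie or reverse by chance, but a deficit would not imply different biology. I'd report the DNA rate as a likely underestimate and run FFPE-compatible targeted RNA sequencing on every RET rearrangement, whatever its apparent frame, and on poorly covered or driver-negative cases.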